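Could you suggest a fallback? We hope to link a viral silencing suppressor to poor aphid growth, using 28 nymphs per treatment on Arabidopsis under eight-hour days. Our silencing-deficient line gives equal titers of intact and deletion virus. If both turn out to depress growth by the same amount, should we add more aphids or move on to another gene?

Your comparison sees how much an outcome changes, but not how. If one cause replaces another, the difference can stay near zero at any sample size. Bacteria missing the bond-forming enzyme DsbA illustrate this: some of its targets get their bonds regardless, probably from air, and so seem not to be targets.

For you, the interchangeable causes are deterrence and toxicity. On limited evidence, that host mutation can shift intact virus from deterrence to apparent toxicity, while the deletion virus deters. A tie could make you abandon an active gene and keep a misleading host.

Spend the effort on mechanism. Put mock and both viruses on mutant and wild type. Collect 12-hour electrical penetration graphs from about 15 adults per treatment, examining each half because differences can come late. Transfer weighed nymphs and their mocks to healthy wild type and measure growth again. Lower ingestion with recovery points to deterrence, and normal or higher ingestion without recovery to toxicity. Look for another trigger if the deletion virus reproduces the mechanism of intact virus on wild type.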